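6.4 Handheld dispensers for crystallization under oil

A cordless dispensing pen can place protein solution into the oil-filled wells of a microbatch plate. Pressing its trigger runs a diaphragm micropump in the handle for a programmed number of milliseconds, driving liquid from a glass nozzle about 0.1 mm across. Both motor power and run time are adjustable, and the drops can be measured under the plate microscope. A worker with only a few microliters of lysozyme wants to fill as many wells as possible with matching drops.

Set the pen to full power and use pulses of 10 ms or less. Turning the power down seems more economical, but it can roughly double the smallest dependable drop and so halve the number of wells.

The probable reason lies in how a shot begins. The meniscus holds until pressure exceeds 2γ/R, with γ the interfacial tension and R the meniscus radius. Meanwhile, the motor must gather speed and compress the air behind the sample. At full power it clears this barrier early and at nearly the same moment each time. At low power, ejection is unreliable unless the run is long, and a long run releases more liquid. The nozzle probably never reaches steady pressure during a brief shot, so try it bare even if Poiseuille's law suggests a restrictor.

To calibrate, dispense several drops at 10 ms and image them, still spherical, against a scale. Calculate each volume as πd³/6. A sphere 400 µm across, for example, holds about 34 nL. Leave the power alone and remove 1–2 ms at a time, making replicates, until blanks appear or sizes spread abruptly. Return to the last dependable duration. Explore longer runs too, since these can also become unstable. Fit a straight line with an intercept to volume against time over the dependable range, then verify the working setting on a new row of wells. Scatter of around 15% is reasonable for watery samples.

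Reserve reduced power for curing jetting or for larger drops, where its more linear response helps. Syrupy precipitants may dispense only at full power, with a minimum several times higher. Repeat the calibration for every nozzle, liquid and power level.

Experience behind this advice is narrow, and the mechanism is inferred. With a stronger pump or a much finer nozzle, sweep both power and duration.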